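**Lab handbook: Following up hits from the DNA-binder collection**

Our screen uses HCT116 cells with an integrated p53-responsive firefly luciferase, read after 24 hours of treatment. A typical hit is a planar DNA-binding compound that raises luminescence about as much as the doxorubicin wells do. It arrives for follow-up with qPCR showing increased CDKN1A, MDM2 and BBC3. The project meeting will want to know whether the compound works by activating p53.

Writing "p53 activation, confirmed by qPCR" now could credit p53 with transcription that happens without it. Nucleosome-destabilizing intercalators can activate integrated reporters in p53-deficient cells, and at least one also induces endogenous targets. Both assays can therefore be fooled together.

1. **Repeat both assays in matched wild-type and p53-knockout cells.** This comparison matters most, and p53 accumulation cannot replace it. Pool knockout clones and verify protein loss after drug treatment, because untreated cells contain little p53. Dominant-negative p53 offers an independent check.

2. **Run controls that separate the mechanisms.** Etoposide or bleomycin leaves nucleosomes intact and should activate only the wild-type reporter. CBL0137 or aclarubicin damages chromatin and should activate both. Doxorubicin damages DNA and chromatin, so resembling it tells you little.

3. **Space doses closely.** The response can peak within a roughly threefold range and then fall. Measure ethynyl uridine incorporation to detect global transcription changes.

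4. **Normalize to cell number and calculate two values per genotype.** Report treated divided by vehicle and treated minus vehicle. Knockout can cut the baseline by hundreds of times, so equal ratios can conceal very unequal output. Make sure knockout readings exceed background.

5. **Word the conclusion to fit.** A response abolished by knockout is p53-dependent. One that persists has an independent component, although p53 may still contribute in wild-type cells. Without the comparison, record the increases and mark dependence as untested.

6. **Examine chromatin if induction persists.** Look for histone loss, movement of the chaperone FACT into the chromatin pellet, or a fading micrococcal nuclease ladder. Run comet assays, γH2AX and p53 serine 15 phosphorylation alongside. These should remain near baseline if only chromatin is damaged.

This guidance rests on a few compounds and human lines, and other laboratories report mixed results. Use step 2 to check that it holds in your stocks.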